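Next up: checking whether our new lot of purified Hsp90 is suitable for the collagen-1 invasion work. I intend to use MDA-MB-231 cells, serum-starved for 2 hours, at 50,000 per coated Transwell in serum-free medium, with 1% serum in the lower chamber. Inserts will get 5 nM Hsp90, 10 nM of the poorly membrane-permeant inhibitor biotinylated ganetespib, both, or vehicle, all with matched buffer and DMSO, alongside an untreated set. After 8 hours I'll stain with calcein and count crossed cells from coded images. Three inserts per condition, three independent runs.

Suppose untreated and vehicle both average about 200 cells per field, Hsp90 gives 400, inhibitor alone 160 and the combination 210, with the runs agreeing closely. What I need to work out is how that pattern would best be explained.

The obvious reading is that the new lot is active: added Hsp90 doubles invasion, and the inhibitor removes most of that gain by binding it outside the cells. Untreated and vehicle agree, so buffer and DMSO contribute nothing detectable. The fall to 160 with inhibitor alone fits a modest contribution from Hsp90 that the cells secrete themselves.

What could undo this is a contaminant in the preparation, such as endotoxin, driving invasion while the inhibitor lowers the counts for an unrelated reason. The numbers let me check that. Inhibitor alone costs 40 cells per field, or 20%. If it acted independently of the stimulus, the combination should land at about 360 on an additive basis or 320 on a proportional one. It lands at 210. Put another way, the preparation adds 200 cells without inhibitor and only 50 with it, so roughly three quarters of its effect is lost. A contaminant has no obvious reason to be that sensitive to a poorly permeant Hsp90 ligand that barely affects baseline invasion. The small remainder is unsurprising with only a twofold nominal excess of inhibitor over protein.

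The straightforward explanation holds. The pattern is best explained by extracellular Hsp90 promoting MDA-MB-231 invasion through collagen-1 in a ganetespib-sensitive way, and with three runs agreeing closely, the lot is suitable for the invasion work at 5 nM.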